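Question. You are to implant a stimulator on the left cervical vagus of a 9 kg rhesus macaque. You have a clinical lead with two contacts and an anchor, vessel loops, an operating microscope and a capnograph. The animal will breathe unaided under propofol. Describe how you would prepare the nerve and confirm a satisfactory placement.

Model answer. An encircling electrode is only as selective as the dissection beneath it. Connective tissue can make neighbouring structures look like one, and stimulating them together may mask or invert the intended effect.

In this species, the sympathetic trunk runs beside the vagus or merges with it. Routinely preserving the epineurium can therefore enclose both, risking a rise in heart rate that is mistaken for a vagal action.

Free about 3 cm of vagus and trace the trunk throughout, suspecting fusion if it cannot be found. Dissect a distinct trunk away. For a merged one, gently open the shared epineurium and separate the nerves, sparing their fascicles. Exclude the trunk from all three coils.

Before closing, give 30-second trains at 30 Hz, increasing from 0.2 mA. Seek a repeatable fall in respiratory rate above 20%, with little cardiac change. Treat tachycardia as possible sympathetic capture, and reseat and retest.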